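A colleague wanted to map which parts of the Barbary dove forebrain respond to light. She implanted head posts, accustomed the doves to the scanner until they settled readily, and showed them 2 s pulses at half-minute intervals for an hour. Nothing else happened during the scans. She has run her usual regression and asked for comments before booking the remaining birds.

Her settled doves may have been asleep, which would make responsive tissue look silent. I recommend approved overnight water restriction, a 1 s offer of about 0.2 ml with every pulse, and free access afterward. No task is necessary. Firm head fixation should make drinking motion trivial. She should track the jaw with a piezoelectric sensor and center her analysis on the entopallium, since rewarded lights also recruit nonvisual areas. Calling other regions visual requires light-only and water-only probes. This advice comes from experience with pigeons, so she should verify wakefulness on camera.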